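When the RNA-targeting protein Cas13 barely affects a cytoplasmic message, a hasty reader blames the sequence of its guide RNA. Yet guides made from the customary U6 promoter stay mostly in the nucleus, and the same sequence can work once exported. Any reagent looks feeble if little of it occupies the compartment where it must act.

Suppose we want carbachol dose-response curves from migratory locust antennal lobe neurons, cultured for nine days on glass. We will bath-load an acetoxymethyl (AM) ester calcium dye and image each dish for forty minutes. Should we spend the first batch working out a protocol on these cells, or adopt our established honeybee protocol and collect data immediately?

Borrowing assumes that supplying a reagent puts it in the right place. Here the dye corresponds to the guide, and must occupy the cytosol. Unlike the guide, it can arrive and then be removed: cultured locust neurons rapidly sequester and expel several common AM indicators. Responses would be underestimated, and effective doses could look inactive.

Spend the first batch on loading, since success in bees does not establish a usable signal in locusts. Begin with Cal-520 AM, known from experience to load these neurons well, at 8 µM for 90 minutes at 30 °C. Look for diffuse fluorescence lasting the full forty minutes. Then apply the calcium ionophore calcimycin at 5 µM, early in some dishes and late in others, and begin the curves once both groups respond strongly.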